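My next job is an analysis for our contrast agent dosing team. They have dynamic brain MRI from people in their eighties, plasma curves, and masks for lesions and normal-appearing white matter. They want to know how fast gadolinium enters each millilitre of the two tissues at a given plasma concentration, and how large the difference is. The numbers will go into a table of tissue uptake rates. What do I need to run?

First I should pin down the quantity they want, which is entry per millilitre of tissue. The ordinary Patlak slope measures exactly that.

I'd have more to do if they were asking which tissue has more permeable vessel walls. With slow leakage, the slope is roughly permeability times vessel surface, and in older brains it often goes up alongside plasma volume. For a barrier question I'd match depth and show contrasts with and without plasma volume as a covariate, treating neither as decisive, since volume isn't surface. Labs differ on the regional pattern, so I'll check the directions in our fits without presuming that lesions come out on top.

For an uptake table, though, permeability and surface both belong in the answer. Gadolinium that gets in across a larger wall area has still got in. Adjusting could strip out part of the very difference they asked for.

I'll fit both regions in each person, calculate the paired difference with its confidence interval, and send over the unadjusted slopes as uptake rates per tissue volume.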